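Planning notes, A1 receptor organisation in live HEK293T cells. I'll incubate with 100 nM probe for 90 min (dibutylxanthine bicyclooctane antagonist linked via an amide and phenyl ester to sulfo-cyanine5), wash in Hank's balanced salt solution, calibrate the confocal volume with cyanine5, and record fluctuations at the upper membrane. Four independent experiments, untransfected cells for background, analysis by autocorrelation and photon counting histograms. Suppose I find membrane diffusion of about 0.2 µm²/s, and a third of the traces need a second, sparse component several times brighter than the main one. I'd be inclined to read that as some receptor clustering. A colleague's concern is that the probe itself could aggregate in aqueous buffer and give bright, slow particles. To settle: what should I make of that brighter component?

Your colleague's idea has a physical basis, since the xanthine and bicyclooctane portion is hydrophobic and cyanine dyes can stack. But the sulfonates favour solubility, 100 nM is a low concentration for such a conjugate to aggregate, and you wash before recording. A free particle even 100 nm across would diffuse at roughly 4 to 5 µm²/s, some twenty times faster than your membrane signal, and stacked cyanines tend to quench. To explain a third of the traces, aggregates would have to survive washing, stay bright and stick to membranes in appreciable numbers. That is unlikely, and it should also show up on your untransfected cells.

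Membrane movement or a passing labelled vesicle could also broaden a photon counting histogram enough to require another component. These events usually leave visible drift or isolated large bursts in the intensity record. They may account for an occasional trace, but are a poorer explanation for a recurring component only several times brighter in otherwise stable recordings. Meanwhile, 0.2 µm²/s is quite reasonable for a membrane receptor measured this way.

I would read the brighter component as you do, as a small population of clusters containing several labelled A1 receptors alongside a dominant, dimmer population. Your planned untransfected control is enough to check the aggregation concern. The brightness ratio will not give an exact stoichiometry or distinguish direct oligomers from receptors gathered in a small domain or pit, and a third of traces does not mean that a third of receptors are clustered.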